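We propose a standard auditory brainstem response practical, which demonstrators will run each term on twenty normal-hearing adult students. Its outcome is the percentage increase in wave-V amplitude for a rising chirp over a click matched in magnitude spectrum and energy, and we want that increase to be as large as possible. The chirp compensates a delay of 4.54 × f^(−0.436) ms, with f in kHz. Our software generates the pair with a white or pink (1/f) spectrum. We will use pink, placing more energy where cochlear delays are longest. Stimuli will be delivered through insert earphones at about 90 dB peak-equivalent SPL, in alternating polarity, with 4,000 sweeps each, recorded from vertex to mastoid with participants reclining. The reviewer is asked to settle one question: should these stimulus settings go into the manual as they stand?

The outcome is a ratio, so pink helps only if it favours the chirp more than it favours the matched click. The case for it is reasonable. The formula gives delays of about 8.3 ms at 250 Hz and 2.5 ms at 4 kHz, so shifting energy downwards should leave the click poorly synchronised and give the chirp more to repair.

Could the pair differ in anything but timing? Their spectra and energies match, and the earphone filters both alike. Their peaks will differ, but that is harmless if the 90 dB refers to the click and the chirp is scaled to its energy. Alternating polarity suppresses stimulus artefact and the cochlear microphonic in both, while 4,000 sweeps and this montage are ample for wave V. I see nothing to change there.

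But the timing itself has a second consequence. In the chirp, low frequencies arrive several milliseconds before the highs, whereas in the click they arrive together. The compensation assumes that each frequency excites mainly its own cochlear place. At roughly 55 to 60 dB above a typical click threshold, I am near the level where upward spread of excitation starts to undermine that assumption. The chirp's leading low frequencies could drive basal fibres early, smearing their response and leaving them adapted when their own frequencies arrive. Pink strengthens exactly that leading portion. In the click, the same extra energy could recruit basal fibres synchronously and sustain the denominator.

So pink could shrink the percentage increase at this level, and the delay formula cannot tell me which effect wins. I am confident that the stated rationale is insufficient, but only tentatively favour white. For a practical repeated every term, a short comparison is worth the time.

I would not put the settings in as they stand. I would make white the provisional choice, interleave both stimulus pairs in about six listeners at the intended level, and adopt pink only if it gives a consistently larger percentage increase.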